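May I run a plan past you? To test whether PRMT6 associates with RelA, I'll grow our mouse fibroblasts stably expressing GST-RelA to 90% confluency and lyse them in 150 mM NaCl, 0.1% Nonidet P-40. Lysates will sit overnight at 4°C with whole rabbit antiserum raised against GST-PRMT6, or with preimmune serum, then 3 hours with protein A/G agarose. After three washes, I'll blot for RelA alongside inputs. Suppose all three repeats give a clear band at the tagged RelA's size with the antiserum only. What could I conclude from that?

I first need to think about what this antiserum recognises. The rabbit was immunised with GST-PRMT6, and GST is strongly immunogenic, so the whole serum almost certainly contains plenty of anti-GST antibodies. The RelA in these cells also carries GST. Those antibodies would capture it directly, whether or not PRMT6 was present.

Accidental cross-reaction with RelA itself or a partner is possible, but it needs a chance shared epitope and seems much less likely than recognition of an identical tag. Direct capture overnight could easily supply the entire band. Preimmune serum lacks the induced anti-GST antibodies, so its lane would be blank either way, and all three repeats would reproduce the same artefact.

I could therefore conclude only that the antiserum precipitates GST-RelA, which is expected even without any association with PRMT6. To test the association, I'd use an antibody raised without GST, or deplete this serum on immobilised GST and confirm that it still captures PRMT6 but no longer captures an unrelated GST fusion. Better still, I'd precipitate from untransfected fibroblasts and blot for endogenous RelA at about 65 kDa, checking that the band disappears when PRMT6 is knocked down or deleted.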